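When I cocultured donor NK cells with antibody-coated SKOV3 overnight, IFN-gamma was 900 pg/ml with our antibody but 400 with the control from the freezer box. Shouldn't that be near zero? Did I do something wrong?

You probably did nothing wrong. Donor NK cells can make a few hundred pg/ml of IFN-gamma overnight against SKOV3 without any antibody, especially if they have been in IL-2 or IL-15. The control should match NK cells plus targets without antibody, which needn't be near zero. If that well also gives about 400, your antibody is adding about 500 pg/ml over natural recognition.

If the no-antibody well is much lower, suspect the control tube. First check exactly what it is, because SKOV3 expresses HER2 and EGFR, so trastuzumab or cetuximab left over as someone else's control would be active here. Even a deglycosylated antibody that binds SKOV3 may keep enough Fc activity to trigger donor NK cells at high doses. An old or repeatedly thawed antibody can also contain aggregates that crosslink CD16, or endotoxin that stimulates NK cells through leftover monocytes. A fresh, low-endotoxin, nonbinding antibody of the same species and isotype addresses all of these.

Next time, run NK cells alone, targets alone, and the coculture with no antibody, the old control, a fresh control and your antibody, in triplicate at matched concentrations. Also put each antibody on NK cells without targets. If the old control stimulates NK cells alone, think aggregates or contamination, whereas an increase only with targets suggests that it binds SKOV3. If NK cells are high with nothing added, reduce the cytokine or rest them overnight before the assay.

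A reasonable starting point is 10,000 to 20,000 targets per well, two NK cells per target, and tenfold antibody dilutions from 1 µg/ml down to 0.1 ng/ml. Use two or three donors and compare each with its own baseline, since backgrounds vary widely. A rising curve with your antibody over a flat control is convincing even when the baseline is well above zero. If background still crowds the response, try a four to six hour CD107a and intracellular IFN-gamma stain.

If you saved supernatant from a no-antibody well, assay that first alongside a medium blank, as it may settle the question without another coculture.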